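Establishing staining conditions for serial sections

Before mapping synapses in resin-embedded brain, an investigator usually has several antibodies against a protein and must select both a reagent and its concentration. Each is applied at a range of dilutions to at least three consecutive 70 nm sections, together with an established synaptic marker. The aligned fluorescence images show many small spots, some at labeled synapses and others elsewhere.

The customary choice is the dilution with the greatest share of spots at synapses, on the assumption that weak stains sink into background. With the detection described here, however, a validated antibody loses synaptic and other spots at similar rates. Its share can remain nearly constant over two orders of magnitude while synapse detections decline roughly two- to eightfold.

Convert each channel to probabilities using p = Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution and the statistics are the image's own. Multiply probabilities over 0.2 × 0.2 µm and require signal in two consecutive sections. Combine candidate and reference within 0.2 µm for colocalization or 0.6 µm for adjacency. Start with a threshold of 0.9, inspect a small region, and then hold the cutoff constant.

Select a dilution that maintains synapse density, meaning detected synapses per volume. Rank competing antibodies chiefly by synaptic fraction, meaning detected synapses per candidate punctum.

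Support for a flat fraction is limited to a little work in mouse cortex. Examine both curves for your reagent, especially with poor antibodies or more extreme dilutions.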